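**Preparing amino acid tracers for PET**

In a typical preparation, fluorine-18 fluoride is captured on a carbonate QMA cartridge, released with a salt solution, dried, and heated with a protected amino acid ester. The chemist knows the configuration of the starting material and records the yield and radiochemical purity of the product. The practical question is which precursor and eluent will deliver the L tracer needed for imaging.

An enolizable stereocenter can lose its configuration in hot base, and its protecting groups largely determine how readily. Expect an N-Boc methyl ester to emerge nearly racemic, an N-Boc tert-butyl ester to retain most of its enantiomeric excess (ee), and an N-trityl tert-butyl ester to remain practically intact, even with hydroxide. Bulk probably hinders access to the alpha proton. This order derives from a few tyrosine-type compounds under differing conditions and is therefore provisional.

Choosing a neutral eluent seems sufficient, but ion exchange releases the resin's basic anions. Tosylate offers the Boc methyl ester little protection, and bicarbonate conditioning leaves its eluate more alkaline than a simple water rinse, at least as measured in water.

Begin, therefore, with trityl and tert-butyl protection. For tosylate elution, prepare a 46 mg cartridge with 2 mL of water alone. After resolving a racemic standard by chiral HPLC, determine ee = 100 × (S − R)/(S + R) from peak areas before and after labeling. A large decline calls for different protection before any adjustment of elution.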